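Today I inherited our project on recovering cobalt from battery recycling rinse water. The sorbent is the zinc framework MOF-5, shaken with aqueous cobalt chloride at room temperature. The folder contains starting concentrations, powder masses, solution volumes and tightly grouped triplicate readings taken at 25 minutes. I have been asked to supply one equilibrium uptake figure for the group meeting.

MOF-5 changes structure in water, which catches my attention. A transforming solid can give back metal it has captured, so I cannot call the 25-minute uptake a minimum, however tight the triplicates. ZIF-8 can lose around a fifth of its captured copper, although reports conflict, and cobalt on MOF-5 needs its own check. I will sample frequently for two hours, then at 6 and 24 hours, watching for dissolved cobalt to rise. Once several late readings agree, I will multiply their drop from the starting concentration by volume and divide by initial mass.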